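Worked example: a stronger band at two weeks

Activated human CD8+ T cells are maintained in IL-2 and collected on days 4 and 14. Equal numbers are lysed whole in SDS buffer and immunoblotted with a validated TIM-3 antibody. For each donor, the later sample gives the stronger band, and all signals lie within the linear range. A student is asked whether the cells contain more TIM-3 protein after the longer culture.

These bands arise from protein that detergent has released from every compartment of the cell. Comparisons of young and old effectors can go wrong when antibody is applied to intact cells, because older cells may keep TIM-3 inside, beyond its reach. Here the cells were lysed whole, so that pool is already counted. Ordinary densitometry is appropriate. Subtract background, normalize each band to a loading control that is stable across the culture, and divide day 14 by day 4 within each donor. Ratios consistently above one indicate more TIM-3 protein.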